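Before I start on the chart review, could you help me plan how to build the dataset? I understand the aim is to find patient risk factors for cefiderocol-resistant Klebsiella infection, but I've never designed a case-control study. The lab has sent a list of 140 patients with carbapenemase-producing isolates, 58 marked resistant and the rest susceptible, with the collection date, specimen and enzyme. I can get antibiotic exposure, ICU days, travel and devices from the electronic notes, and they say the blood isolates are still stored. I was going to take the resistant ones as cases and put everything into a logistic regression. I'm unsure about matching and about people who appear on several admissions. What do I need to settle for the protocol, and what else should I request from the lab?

First, check that your 58 cases really are resistant. Cefiderocol discs can overcall resistance in Klebsiella with NDM or other metallo-β-lactamases, even below the area of technical uncertainty, so excluding borderline zones isn't enough. False cases could dilute real associations and exaggerate NDM's effect. Ask the lab for species, raw zones or MICs, method, breakpoint version, why each isolate was tested, earlier results, and whether any non-blood isolates survive.

Define cases by iron-depleted broth microdilution. The error may vary between labs, so have stored blood isolates retested before the chart review, including susceptible ones. Keep unconfirmed resistant or uncertain disc results for a sensitivity analysis, unless retesting shows your discs are reliable.

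Then restrict to Klebsiella and define infection in advance, as the list may include colonisation. Susceptible infections are suitable controls for asking what predicts resistance among carbapenemase-producing infections. If only blood isolates can be confirmed, use bloodstream controls too. To study the risk of acquiring such an infection at all, you would need controls from the wider inpatient population.

Use one row per patient, dated at their first qualifying infection, and describe those who later develop resistance separately. Count only exposures before that date, such as antibiotics within 90 days and travel within a year.

I wouldn't match, since you would lose patients from a small pool. Even 58 cases supports only five or six parameters, and you may confirm far fewer, so rank them beforehand, for example NDM, prior cefiderocol or ceftazidime-avibactam, ICU days, overseas healthcare and days in hospital. Use Firth regression if categories are sparse. Request ward and typing data too, because one outbreak can masquerade as a risk factor.

Once approvals are in place, pilot your form on ten charts, blind to susceptibility where possible, keeping "not recorded" distinct from "no".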